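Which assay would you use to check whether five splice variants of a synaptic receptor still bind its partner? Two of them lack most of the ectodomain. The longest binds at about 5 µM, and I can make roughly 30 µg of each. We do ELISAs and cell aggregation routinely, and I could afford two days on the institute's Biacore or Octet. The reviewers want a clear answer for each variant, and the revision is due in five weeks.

I'd use the Biacore, with the five variants captured on the chip and the partner flowing over them. Capture needs only a microgram or so of each, and equilibrium SPR handles 5 µM well. An ordinary ELISA could lose such weak binding during washes, leaving negatives you couldn't defend.

The catch is that you need roughly 1 to 2 mg of monomeric partner, assuming about 50 kDa. Start making it now, and gel filter it just before the run, because aggregates distort weak binding. Give the variants a biotin tag at the membrane-proximal end, remove free biotin, and book week three to leave time for follow-up.

On a four-channel instrument, use two streptavidin chips, each carrying a tag-only reference, the longest variant and two others. Capture equimolar amounts, aiming for a maximum binding response of 50 to 100 RU. Inject twofold dilutions from 50 µM to about 0.2 µM for 60 seconds each at 25 °C, with buffer blanks and duplicates. The partner should wash off without regeneration. Report a KD for each binder, and otherwise "no binding detected at up to 50 µM", beside the positive control.

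The two short variants need the most care, since reviewers will ask whether a negative just means bad protein. Show clean gel filtration profiles and, if possible, binding of a conformation-sensitive antibody. I'd also run all five as membrane proteins in your aggregation assay, confirming surface expression by flow cytometry with an extracellular tag. That provides independent evidence and covers any remnant too small to make in soluble form.

If you can't make enough partner, pentamerise or tetramerise it and use it in an ELISA against the captured variants. This gives a sensitive yes or no from micrograms, though no affinities. I'd choose the Octet only if the Biacore is unavailable, as small, rapidly dissociating signals are harder to measure on it.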